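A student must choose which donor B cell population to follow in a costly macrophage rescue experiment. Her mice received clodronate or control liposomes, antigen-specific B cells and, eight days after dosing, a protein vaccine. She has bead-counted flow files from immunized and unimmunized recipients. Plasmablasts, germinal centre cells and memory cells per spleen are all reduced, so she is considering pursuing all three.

**Why might these counts misdirect her?**

Clodronate can shrink the entire splenic B cell compartment well beyond eight days, dragging down even normally primed subsets.

**How should she choose?**

She should divide each donor subset by total B cells in the same spleen and report overall depletion separately. Populations that remain reduced, and also lose share among donor cells, merit rescue.

**What must she verify?**

Findings differ across laboratories, so she should confirm that her pool shrank. Similar donor frequencies in both unimmunized groups then justify dividing, while similar donor numbers favour counts.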